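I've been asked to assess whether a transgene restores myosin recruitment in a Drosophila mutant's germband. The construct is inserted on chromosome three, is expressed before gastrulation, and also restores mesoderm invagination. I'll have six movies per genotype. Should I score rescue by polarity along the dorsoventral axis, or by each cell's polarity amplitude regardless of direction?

The rescue changes tissue geometry, which also enters the first score. Groups with favourable geometry can appear to have more of whatever is being measured. Dopamine transporter scans do this: after scaling to a template, small heads read high because a fixed voxel count samples only the target's brightest core.

Here, better alignment could make me announce rescued recruitment falsely. The restored pull can turn myosin-rich junctions towards the axis, increasing projected polarity without supplying more myosin. Other labs' findings are mixed, so I'll check junction angles in each genotype.

I'll take the second option, calculating the unprojected second-harmonic amplitude per cell before averaging. I'll compare its level and rate of change between embryos, and report rescue of alignment separately.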